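An instrument that cannot separate companions credits their combined material to one individual. Purified gene delivery vectors, for example, can cluster in ordinary buffer, probably through their surface sugars. Light scattering sizes each cluster as a single object, and so reports particles several times larger than the real ones.

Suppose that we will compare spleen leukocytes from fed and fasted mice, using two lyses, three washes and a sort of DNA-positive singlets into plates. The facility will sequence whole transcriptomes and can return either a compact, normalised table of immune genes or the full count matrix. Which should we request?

Here too, an object is assumed to be one unit and would inherit anything grouped with it.

- The scattering object corresponds to a sorted droplet.
- The clustered vectors correspond to a leukocyte and an anucleate red cell.
- The excess size corresponds to extra globin RNA, which dilutes immune transcripts and could mimic a fasting effect.

Request the full matrix, since the compact table would hide this. In mouse blood prepared this way, about two-fifths of passing wells can contain globin, sometimes abundantly, probably through co-sorting. Spleen needs its own check. Average log(counts per million + 1) over the four adult haemoglobin genes in each well, and look for separate histogram peaks. Use the resulting tiers as a covariate, or the continuous score if there are no valleys.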